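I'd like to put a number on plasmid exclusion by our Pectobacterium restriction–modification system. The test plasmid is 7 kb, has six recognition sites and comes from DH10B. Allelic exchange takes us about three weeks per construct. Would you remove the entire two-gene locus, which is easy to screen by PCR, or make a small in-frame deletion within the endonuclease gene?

Either way, you'll infer a part's contribution from the overall change when it's gone. That underestimates it whenever the system responds by achieving the same thing differently. People mapping protein–DNA contacts meet this when they take away an important thymine methyl and binding hardly changes, probably because the complex adopts a new fit.

Your larger deletion invites such a response, since methylation also regulates genes. Its loss can lift repression of a nuclease that targets methylated DNA, and DH10B plasmid is Dcm-methylated. The new barrier can cost around a hundredfold in transformation, enough to mask strong restriction. I can't say whether your isolate has one.

Make the small deletion, leaving the methyltransferase working, and report its transformation efficiency relative to wild type. Should you later remove the whole locus, check whether that strain takes plasmid prepared from itself more readily than plasmid from wild type or DH10B. Also grow its competent cells with either a methyltransferase construct or empty vector. If a second barrier is responsible, the construct should help the methylated preparations and make no difference to the strain's own.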